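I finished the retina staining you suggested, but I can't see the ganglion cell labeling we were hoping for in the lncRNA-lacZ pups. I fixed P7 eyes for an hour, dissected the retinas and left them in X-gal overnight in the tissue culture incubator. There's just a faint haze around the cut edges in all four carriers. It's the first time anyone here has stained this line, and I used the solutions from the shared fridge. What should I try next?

My best bet is the incubator. Its CO2 acidifies the stain, which weakens bacterial beta-galactosidase and favors the endogenous enzyme, a likely source of your haze. I'd tackle the possibilities in this order:

1. Correct the pH. Stain in sealed tubes at 37°C, in the dark and without CO2.
2. Replace the shared solutions. Use PBS at pH 7.4 with 5 mM each of potassium ferricyanide and ferrocyanide, 2 mM MgCl2 and freshly added 1 mg/ml X-gal.
3. Fix more gently, since an hour can kill a weak signal. Try 10 to 15 minutes in 2% paraformaldehyde on ice with the cornea opened, then wash three times.
4. Improve penetration. Peel off the vitreous and add 0.02% NP-40 and 0.01% deoxycholate to the washes and stain.

Make all four changes together, and include a wild-type littermate, a known lacZ-positive tissue and a carrier tissue rich in your RNA. A blank positive control points to the method, while matching haze in the wild type is background. Check after a night and continue to 48 hours if the wild type stays clean.

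Freeze one retina from each pup for RT-qPCR of lacZ and the lncRNA. If the controls work but the retinas stay blank, this untested reporter may be too weak at P7. If the known positive stains but even the RNA-rich carrier tissue is blank, check the allele map, since a replacement starting in exon 1 can fail to report despite keeping the promoter. Either way, RNAscope on wild-type sections is your best fallback.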